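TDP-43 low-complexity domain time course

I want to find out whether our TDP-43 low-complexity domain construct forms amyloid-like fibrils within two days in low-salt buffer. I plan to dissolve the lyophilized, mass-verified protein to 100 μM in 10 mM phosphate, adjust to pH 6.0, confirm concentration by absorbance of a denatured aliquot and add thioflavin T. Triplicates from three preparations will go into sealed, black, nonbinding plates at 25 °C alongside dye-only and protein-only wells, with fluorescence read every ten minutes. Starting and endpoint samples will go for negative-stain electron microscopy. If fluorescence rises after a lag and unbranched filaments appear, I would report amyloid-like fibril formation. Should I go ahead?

Thioflavin T kinetics are easiest to read when a protein starts soluble and becomes fluorescent only by forming fibrils. The TDP-43 low-complexity domain can also form droplets or amorphous aggregates, and at 100 μM either is plausible. Low salt and mildly acidic pH should preserve some charge repulsion, but may not prevent condensation. Droplets can raise fluorescence by concentrating the dye and restricting its rotation. However, they would not explain unbranched filaments by electron microscopy, which you also require. Fibrils that grow by way of droplets would still answer your question.

Lyophilized material could also carry seeds, or aggregate during pH adjustment. That would matter if you were reporting a nucleation rate from pure monomer, but you are asking only whether fibrils form under these conditions within two days. The starting grids should reveal abundant pre-existing filaments, and three preparations guard against one unusual batch. Rare seeds could shorten the lag without undermining the claim.

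The measurements themselves suit this sample. Thioflavin T works at pH 6.0, and although a positively charged protein may bind it less well, that would tend to weaken a true signal. The domain's tryptophans support absorbance measurement, while denaturing the aliquot removes scattering from assemblies. Your dye-only and protein-only wells cover background, and sealing limits evaporation. Phosphate can precipitate uranyl stains, but at 10 mM ordinary grid rinsing usually handles this, and the deposits are unlikely to resemble protein filaments.

I would go ahead as planned. A lagged fluorescence rise together with newly abundant unbranched filaments would support amyloid-like fibril formation in this buffer, and I am fairly confident that the risk of a false positive is low. Your wording fits the evidence, since it stops short of claiming a demonstrated cross-beta structure.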